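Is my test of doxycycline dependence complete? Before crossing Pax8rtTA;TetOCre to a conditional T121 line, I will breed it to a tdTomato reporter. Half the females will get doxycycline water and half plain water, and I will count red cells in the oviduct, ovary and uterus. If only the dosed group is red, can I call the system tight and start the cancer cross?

No, you also need the thymus from both groups. This transgene pair recombines in thymic epithelium on plain water, even in animals with unlabeled oviducts. That is the likely reason its T121 offspring develop a thymus large enough to hinder breathing. Almost all are dead within roughly two months. Build your dissection list around where T121 could cause trouble, along with where Pax8 is expressed.

Section thymus and oviduct, and co-stain with an epithelial marker such as pan-cytokeratin. Set the tdTomato background using reporter littermates without Cre. Red epithelium tells you that recombination occurred, without identifying the transgene responsible or showing harm. Then act on the pattern:

- If the dosed oviduct is negative, fix the induction and repeat.
- If only the dosed oviduct is positive, make the cross and examine the first mutants' thymi, since alleles differ in how readily they recombine.
- If thymic epithelium is positive, start with small dosed and undosed T121 groups. Compare their breathing and thymus weights with Cre-negative littermates through your intended endpoint before expanding the colony.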